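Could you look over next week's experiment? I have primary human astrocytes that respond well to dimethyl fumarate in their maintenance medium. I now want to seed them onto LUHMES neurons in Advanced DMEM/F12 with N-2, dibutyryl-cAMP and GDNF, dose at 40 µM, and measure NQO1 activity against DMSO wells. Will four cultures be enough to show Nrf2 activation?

Expect roughly no induction, however many cultures you run. Advanced DMEM/F12 medium can itself push astrocytic Nrf2 to an apparent ceiling, including in your DMSO wells. Omitting cAMP, GDNF or neurons will not prevent the rise.

First plate astrocytes alone in maintenance medium, your neuronal medium and Neurobasal/B-27. Give each DMSO or drug for 30 hours. Choose a medium whose DMSO activity stays near the maintenance value and which preserves induction. Neurobasal/B-27 has limited support, from astrocytes alone, so confirm induction and neuronal differentiation in co-culture before choosing replicate numbers.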